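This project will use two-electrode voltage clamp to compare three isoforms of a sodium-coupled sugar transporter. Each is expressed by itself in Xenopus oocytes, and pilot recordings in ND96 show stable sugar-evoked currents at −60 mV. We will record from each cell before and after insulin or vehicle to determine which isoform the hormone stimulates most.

The primary analysis will use cells treated and recorded in ND96 whose KCl is replaced with equimolar NaCl. Ordinary ND96 will serve as a comparator, since its 2 mM K⁺ can mask responses through the native insulin receptor and misorder isoforms. After correcting for water-injected background and vehicle drift, we will tabulate stimulated current both divided by and minus basal current, because potassium withdrawal may move each baseline differently. The supporting evidence comes mainly from tracer uptake, so the comparator will test the benefit under clamp. Every ranking will specify its bath.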